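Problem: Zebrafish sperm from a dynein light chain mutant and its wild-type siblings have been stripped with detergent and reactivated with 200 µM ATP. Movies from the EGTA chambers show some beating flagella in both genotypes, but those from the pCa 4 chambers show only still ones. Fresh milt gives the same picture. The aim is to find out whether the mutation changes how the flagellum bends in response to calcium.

Lower ATP to 50 µM and titrate upward in the pCa 4 solution itself. Extra ATP quickens the beat but leaves fewer sperm beating, especially in calcium, where 150–200 µM can stop them all. Movement in EGTA therefore does not validate your recipe, and the still chambers do not show that calcium alone causes arrest.

1. Make a base of 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40.
2. Demembranate the sperm in 20 volumes of base with 0.1 mM EGTA. Hold them on ice for no more than an hour.
3. Reactivate aliquots in 10 volumes of base with 50, 100, 150 or 200 µM ATP. Include 50 µM ADP in each to reduce variation in frequency. Run every level with 0.1 mM CaCl₂ (nominally pCa 4) and separately with 0.1 mM EGTA.
4. Score the fraction beating and the frequency as separate results.
5. Adopt the level that leaves the most cells beating steadily in calcium, even if they are slow. Use it for both solutions and both genotypes.
6. Film sperm with attached heads and free flagella at about 100 frames per second, and trace at least five frames across one cycle.
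7. Pool the tangent angles θ and fit them against arc length s as θ(s) = κs + b. Compare asymmetry using |κ|, which can reveal differences that a curvature ratio at one position misses.
8. Check that the residuals oscillate symmetrically. If they are skewed, analyze flagellar regions separately.

Wild-type flagella should be nearly symmetric in EGTA, and slower and more lopsided in calcium. Report the fraction beating with the waveforms, and do not treat the frequencies as physiological, since intact sperm beat much faster. The ATP limit rests on little evidence and its mechanism is unknown, so titrate again after any change of buffer or species.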